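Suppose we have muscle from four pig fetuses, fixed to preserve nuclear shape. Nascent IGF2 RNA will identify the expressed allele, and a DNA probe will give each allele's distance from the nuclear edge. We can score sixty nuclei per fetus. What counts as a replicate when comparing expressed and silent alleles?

Flattening would distort these distances, but the fixation preserves the third dimension.

A subtler concern is that a product identifies its maker, which fails if the product collects elsewhere. Antibody drifting between tiny cell-holding particles, for example, makes idle cells appear to secrete. In fetal pig muscle, most single H19 RNA spots lie away from both gene copies, probably through migration, so a transcript must be shown to adjoin its locus before it can tag an allele.

IGF2 meets that requirement in this very tissue, and the analysis can proceed normally. Call the DNA signal beside the RNA the expressed allele. Subtract the silent allele's distance from its distance within each nucleus, then average those differences within each fetus. You have four biological replicates.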